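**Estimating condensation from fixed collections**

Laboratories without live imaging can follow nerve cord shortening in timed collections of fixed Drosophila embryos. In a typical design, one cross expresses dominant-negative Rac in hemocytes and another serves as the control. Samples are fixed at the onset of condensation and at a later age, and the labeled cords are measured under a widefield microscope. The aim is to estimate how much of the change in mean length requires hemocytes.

This design needs a genotype that eliminates hemocytes. Cells that merely cannot migrate continue to release collagen IV in the head, and the embryos develop herniated guts, misshapen cords and a stronger condensation block than hemocyte loss produces. The requirement is therefore exaggerated, however length is recorded.

Substitute a serpent allele that abolishes hemocyte formation, with marked siblings as controls. Establish by staining, at stages 13–14 and later, that the entire embryo lacks hemocytes. At each age, report the frequency of herniation and cord damage, and analyze affected specimens separately. For each genotype, calculate S = (mean early length − mean late length)/mean early length. Dependence over that interval is 1 − S(mutant)/S(control).

Ages must be closely matched, and two fixed time points cannot resolve the fast and slow phases of shortening. The estimate also includes hemocyte functions other than collagen supply. Because the extra defect from trapping rests on limited observations, no conversion factor exists. Processing both genotypes together reveals the discrepancy under local conditions.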